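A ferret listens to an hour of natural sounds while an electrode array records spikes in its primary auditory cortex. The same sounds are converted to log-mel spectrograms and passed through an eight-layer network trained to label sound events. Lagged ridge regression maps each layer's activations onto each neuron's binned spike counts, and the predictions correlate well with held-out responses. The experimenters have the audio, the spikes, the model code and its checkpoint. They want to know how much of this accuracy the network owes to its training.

Compare the trained network with the same architecture at its default initialization, and check that control against a regression on its own input. The reason follows from where the scores come from.

Spikes depend on the sound, and a good part of that dependence is captured by a lagged linear function of the spectrogram x. A layer supplies features h = f(Wx). Default initialization usually makes W small and full rank, so h retains most of x in a form that regression can recover. An untrained early layer therefore predicts about as well as x does, having learned nothing.

Now suppose W is made by shuffling trained weights. These are typically larger, and once scrambled they probably push units into saturation. Different sounds then yield nearly the same h, and no regression can restore the distinction. Writing T, R and S for the trained, re-initialized and shuffled scores gives

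T − S = (T − R) + (R − S).

Only T − R is improvement over an untrained network. The remainder comes from the choice of control. This leads to the procedure.

1. Instantiate the model with several seeds, loading neither trained weights nor normalization statistics. Leave fixed preprocessing unchanged.
2. Regress the spikes on x with the same method and lags.
3. Choose a strong spectrogram baseline on validation data, including a cochleagram and log-mel among the candidates. Uncompressed amplitudes set the bar too low.
4. Confirm that early untrained layers score near x. If they fall far short, look for saturated or silent units.
5. Report T − R beside the baseline, and split any existing shuffled gap as above. Expect a much smaller benefit than a waveform model would show, since this network is handed its spectrogram.

Saturation remains a proposed explanation, and direct evidence on shuffling is thin. The penalty depends on the stimuli and may vary with activation functions and normalization, so learn its size by measuring R − S on these sounds.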